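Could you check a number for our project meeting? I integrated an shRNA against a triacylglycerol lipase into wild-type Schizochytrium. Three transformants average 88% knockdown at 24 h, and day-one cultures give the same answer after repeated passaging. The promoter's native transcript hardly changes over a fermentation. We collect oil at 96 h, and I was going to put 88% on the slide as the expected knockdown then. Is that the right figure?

Take about 20 points off before you make the slide: K(96) ≈ 0.88 − 0.20 = 0.68. In this organism, a hairpin generally represses less on day four than on day one, and a flat native promoter transcript does not prevent that. Your passaging result compares cultures of equal age, so it cannot reveal what happens as one culture gets older.

Wild-type Schizochytrium lacks RNA-dependent RNA polymerase (RdRP), an amplifier of silencing. Its absence is a plausible but unproven explanation. The deduction is borrowed from the approximate benefit of supplying that enzyme, so treat it as provisional. A proportional version, 0.88/1.2, gives about 73%.

I would write, "Knockdown is 88% at 24 h and is estimated at about 70% at harvest." Show 53–83% as a subjective range, since some constructs lose very little.

Then grow all three transformants beside the parent and extract RNA at 24, 60 and 96 h. Knockdown is one minus the ratio of their normalised lipase transcript to the parent's at that hour. If you need lasting repression, include the same construct with a fission yeast RdRP.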